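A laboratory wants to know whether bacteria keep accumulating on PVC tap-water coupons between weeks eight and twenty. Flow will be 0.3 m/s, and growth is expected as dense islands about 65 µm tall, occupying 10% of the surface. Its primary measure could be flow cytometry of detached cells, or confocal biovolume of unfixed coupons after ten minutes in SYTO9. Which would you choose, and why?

Model answer: One method disperses the material before labelling it, whereas the other requires the label to cross an intact mass. An agent that fails to get through can make its target seem absent or unresponsive. Thus lipid-starved nematodes may not respond to a free fatty acid yet benefit from its methyl ester, which possibly passes through membranes more easily.

Here the islands are the obstacle. Even with so little surface occupied and heights below 80 µm, they can image as empty shells, probably because dye scarcely reaches their centres. Biovolume could indicate no accumulation when cells have risen four- to tenfold.

I would choose cytometry. Sonicate half of each coupon for about three minutes, scrape, rinse and pool. Count with SYBR Green I, without and with propidium iodide, and add intracellular ATP because incomplete dispersal can bias counts. Image the other half for structure, inspect orthogonal views, and treat biovolume as a minimum wherever islands are hollow.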